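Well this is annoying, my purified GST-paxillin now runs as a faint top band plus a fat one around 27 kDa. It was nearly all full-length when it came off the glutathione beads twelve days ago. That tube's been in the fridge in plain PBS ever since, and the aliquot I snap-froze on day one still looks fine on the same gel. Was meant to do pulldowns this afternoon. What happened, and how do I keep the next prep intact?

It has been proteolysed in the fridge. The 27 kDa band is almost certainly GST, which folds tightly and survives, while paxillin's largely disordered N-terminal half is an easy target for traces of co-purified bacterial protease. Microbial growth in plain PBS could have contributed, especially if the tube is cloudy. Your intact frozen aliquot shows that the prep itself was fine.

You can still do the pulldowns this afternoon with the frozen material. Spin it at top speed for 10 minutes at 4 °C, bind about 5 to 10 µg per reaction, and keep inhibitors present during a 1 to 2 hour cold incubation with lysate. Include a GST-only control and run some loaded beads on the gel to confirm the bait survived. If it still contains elution glutathione, desalt it first. Discard the fridge tube, since fresh beads would just capture the free GST too. If you're short of protein, run only the essential comparison today.

Next time, work cold and finish in a day, lysing with a protease inhibitor cocktail, 1 mM fresh PMSF and 1 mM DTT. Wash the beads thoroughly, including a wash with 500 mM NaCl to reduce protease carryover. Exchange into 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM DTT and 10 percent glycerol, then snap-freeze single-use aliquots that day and store them at minus 80 °C. Leave EDTA out of the storage buffer because the LIM domains need their zinc. Treat anything thawed as good for a day or two at most.

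If a future prep is already clipped when it comes off the beads, use a protease-deficient strain such as BL21 and induce at 16 to 18 °C with 0.1 to 0.2 mM IPTG. Gel filtration will remove free GST, or a C-terminal His tag lets you select for full-length protein in a second step.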